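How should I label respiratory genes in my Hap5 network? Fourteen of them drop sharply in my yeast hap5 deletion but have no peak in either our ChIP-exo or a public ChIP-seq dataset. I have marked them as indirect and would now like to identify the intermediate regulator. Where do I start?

Start by checking whether you need an intermediate. ChIP-exo can miss around a third of occupied Hap2/3/5 sites, often close to transcription start sites, and a second negative dataset still doesn't rule out binding. Look for the complex's motif in all fourteen promoters, especially between −200 and +100. Relabel genes with a match "possibly direct, binding unconfirmed", as matches can be accidental. Test them without crosslinking or antibodies, either by mutating the motif and measuring expression or by seeking a UV damage footprint that vanishes in your deletion. Pursue intermediates for the genes lacking motifs.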